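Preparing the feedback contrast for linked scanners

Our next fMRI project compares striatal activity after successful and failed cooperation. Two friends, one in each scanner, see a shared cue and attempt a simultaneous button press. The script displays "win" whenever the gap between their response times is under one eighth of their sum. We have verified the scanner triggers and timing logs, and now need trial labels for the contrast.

Most people would take the labels straight from the script. However, two friends reacting at top speed often land within its margin without coordinating, so fix the game before scanning.

1. Convert each cue-to-press time, in seconds, to A = (exp(RT) − 1)/2.5 if it is under 1.6 s, leaving A = RT otherwise. This tightens fast margins without a noticeable jump.
2. Display "win" only if |RT1 − RT2| < (A1 + A2)/8. Transforming the gap too would cancel the penalty.
3. Say, "Press together. The task is harder if you respond fast." Keep the formula and breakpoint private so nobody aims for a cutoff.
4. Provide 5 s of planning and a 6 s timeout, because deliberate presses take time. Penalize false starts and omissions.
5. Pilot both racing and coordinating, because support is limited and other labs' results are mixed. Tighten fast margins further, still smoothly, if racing does as well.
6. Build the contrast from the new labels, but review RTs and raw gaps, since some racing still wins and slow presses earn wide margins.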